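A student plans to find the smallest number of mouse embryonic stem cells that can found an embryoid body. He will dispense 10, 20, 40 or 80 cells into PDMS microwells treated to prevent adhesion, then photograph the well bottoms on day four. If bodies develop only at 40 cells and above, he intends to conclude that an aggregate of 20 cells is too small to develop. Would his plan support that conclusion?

**1. What would most people do first, and what does it miss?**

They would plot success against cells dispensed. That shows how many cells must be seeded, but his claim concerns how many actually came together. Bottom photographs miss cells on the walls, so 20 is only an upper bound.

**2. Is there reason to expect a shortfall?**

In agarose wells cast on copper, about a tenth to a half of cells can stick on the sides, most for days. For PDMS and stem cells, this is a risk to check, and those fractions must not be applied as a correction.

**3. What should he add?**

He should count test dispenses and seed around five additional wells per dose. At about two hours and the next day, he should focus through each well from top to bottom, counting cells outside the aggregate. If there are essentially none, he can keep his wells and delivered counts. Otherwise he should subtract them, report both numbers with the counting time, and state the threshold in cells that actually aggregated.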